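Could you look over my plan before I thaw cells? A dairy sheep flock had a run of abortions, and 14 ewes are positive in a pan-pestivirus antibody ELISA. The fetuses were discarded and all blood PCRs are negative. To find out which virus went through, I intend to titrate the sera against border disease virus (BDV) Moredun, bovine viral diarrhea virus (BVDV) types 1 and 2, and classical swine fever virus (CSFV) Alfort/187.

Add two genotype 2 CSFV strains, such as Diepholz and Catalonia01, to your first run, plus the CSFV-related ovine pestivirus if obtainable. Sheep infected with that virus can neutralize genotype 2 strongly, yet neutralize Alfort/187, which is genotype 1, less well than BDV. Your panel could therefore mislabel them as BDV cases.

Titrate in parallel to endpoint and keep each species' highest titer. Call probable BDV only if it leads everything, including genotype 2, at least fourfold. If genotype 2 exceeds BDV and BVDV by that margin, suspect the ovine virus and ask the veterinary authority to exclude swine fever.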